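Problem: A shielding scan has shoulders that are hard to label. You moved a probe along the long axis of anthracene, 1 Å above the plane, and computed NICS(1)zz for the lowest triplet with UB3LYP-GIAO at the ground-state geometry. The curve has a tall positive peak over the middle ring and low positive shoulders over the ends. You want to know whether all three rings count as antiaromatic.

Likely cause: The shoulders may come from the functional. In small acene triplets, UB3LYP runs roughly 10–30 ppm more positive than full π-space CASSCF, even when ⟨S²⟩ is near 2. That can make a nonaromatic ring look antiaromatic, and finer scanning will not help.

Remedy: Recompute the points above the ring centers with CASSCF(14,14)-GIAO, available in Dalton. If that costs too much, repeat them with UHF-GIAO, which usually errs the other way, keeping the geometry and basis. Keep labels that agree. Where modest values straddle zero, report both and write "probably nonaromatic."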